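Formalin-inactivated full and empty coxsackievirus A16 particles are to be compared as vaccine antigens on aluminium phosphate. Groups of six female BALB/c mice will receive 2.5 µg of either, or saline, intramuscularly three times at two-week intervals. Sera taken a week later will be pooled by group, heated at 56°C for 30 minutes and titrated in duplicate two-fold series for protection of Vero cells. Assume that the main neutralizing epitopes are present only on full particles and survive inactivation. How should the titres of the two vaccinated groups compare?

Let's follow the neutralizing epitopes from the tube to the Vero cells. We start with them on full particles only, and we are told that they survive formalin. Equal masses give us broadly similar particle numbers, since RNA accounts for only roughly a third of a full particle's mass.

Could some epitopes end up in the wrong tube? Separation of full and empty particles is rarely perfect, and three doses could make a small contamination immunogenic. That might give the empty group a low titre, but erasing the difference would take substantial carryover or a response already saturated by traces. Neither is the likeliest case with well-separated fractions.

Next we put the particles on aluminium phosphate. Some may remain unbound, but they are still injected. Some may change shape, but we would need to lose most of the native particles to remove their advantage, and aluminium adjuvants are generally compatible with inactivated enterovirus antigens. In the mouse, both preparations should raise antibodies, but only full particles present the main neutralizing sites. Much of the response to empty particles will be antibody that our protection assay never counts.

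We then collect serum a week after the third dose, when boosted IgG should be plentiful. Heating at 56°C removes complement activity while sparing that IgG, and the particles themselves never see this heat. Pooling leaves behind the variation between mice, so one strong responder could lift a pool. With two-fold dilutions, we should not trust a one-step difference, but losing the main epitopes should produce a much larger gap.

We therefore expect the full-particle pool to have a clearly higher neutralizing titre, probably by several dilution steps. The empty-particle pool should be low or at the saline baseline, with any residual activity coming from minor shared epitopes or traces of full particles.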